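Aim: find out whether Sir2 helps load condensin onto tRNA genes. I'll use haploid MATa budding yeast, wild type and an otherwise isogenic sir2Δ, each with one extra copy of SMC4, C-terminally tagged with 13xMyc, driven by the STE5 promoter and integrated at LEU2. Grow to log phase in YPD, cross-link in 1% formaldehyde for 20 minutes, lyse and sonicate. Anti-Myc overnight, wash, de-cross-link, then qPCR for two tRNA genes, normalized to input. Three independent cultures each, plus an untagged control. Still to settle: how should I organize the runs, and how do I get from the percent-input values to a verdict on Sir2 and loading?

Consider what your sir2Δ cell experiences long before the formaldehyde arrives. Without Sir2 it cannot silence HML, so it makes α2 alongside a1 and behaves transcriptionally like a diploid. The a1–α2 repressor shuts down haploid-specific genes, including STE5. Your tagged SMC4 is therefore repressed throughout growth, specifically in the mutant, while untagged Smc4 is still made and fills its condensin complexes.

That difference in abundance is likely to be large, and even a twofold drop could mimic a convincing loading defect. Input normalization corrects for DNA, and the untagged control measures background, so neither would reveal it. Dividing by a western signal won't rescue it either, because there may be little specific ChIP signal left to scale.

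As designed, expect lower percent input in sir2Δ, possibly near background, whether or not Sir2 affects loading. Rebuild first by tagging SMC4 at its native locus, ideally deleting HML in both strains so that their cell types match. Confirm normal growth, comparable Smc4-Myc levels and similar cell-cycle profiles. Then run three blocks, each with wild type, mutant and untagged cultures processed together at matched density, and add a condensin-poor locus to the qPCR. For each tRNA gene, subtract untagged percent input, calculate the mutant-to-wild-type ratio within each block, and put a confidence interval on the log ratios. A consistent decrease with unchanged protein would support Sir2 promoting condensin occupancy, although ChIP cannot separate loading from retention. Ratios tightly around one would argue against a substantial role.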